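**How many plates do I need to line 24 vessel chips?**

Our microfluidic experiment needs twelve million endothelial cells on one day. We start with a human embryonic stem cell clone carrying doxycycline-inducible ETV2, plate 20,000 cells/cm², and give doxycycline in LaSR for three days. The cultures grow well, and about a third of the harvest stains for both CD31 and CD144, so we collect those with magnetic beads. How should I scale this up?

**Best answer:** Switch induction to plain, insulin-free DMEM/F12 before adding plates. LaSR supports growth but can give poor purity, probably partly because it contains insulin. Seed 100,000–300,000 cells/cm², then induce the nearly confluent layer for three days with only 1 µg/mL doxycycline added. Numbers will fall, but purity can exceed nine-tenths without beads. Expand afterward on collagen IV in supplemented endothelial serum-free medium. Budget roughly four endothelial cells per input cell by day 5, meaning three million starters plus a margin. Results vary between labs, so pilot both media first.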